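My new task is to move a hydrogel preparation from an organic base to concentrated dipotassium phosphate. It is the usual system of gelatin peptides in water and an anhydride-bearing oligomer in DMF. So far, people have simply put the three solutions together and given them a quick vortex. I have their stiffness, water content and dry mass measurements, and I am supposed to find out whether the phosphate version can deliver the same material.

My instinct is to swap one bottle and leave the rest alone, but what happens in the tube? The phosphate will turn the peptide solution white where it lands. That is reversible with mixing, yet with oligomer present I'd be building a network before things had evened out. I'd get a patchy gel with a low modulus.

Could I hold the phosphate back until the end? That just puts the redissolving inside the reaction again. Could I use less? I need it to keep the amines reactive.

So I'll let the cloud come and go first. One volume of phosphate goes into four of peptide, with stocks at 5 and 1.25 times their respective premix targets. I'll give that at least half a minute of thorough mixing and stop only when it is fully clear. An equal volume of oligomer follows, then a five-second vortex and prompt casting.

I should budget roughly triple the setting time. The supporting evidence is modest, so I'll verify clearing at my concentrations and repeat their measurements beside organic-base controls.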